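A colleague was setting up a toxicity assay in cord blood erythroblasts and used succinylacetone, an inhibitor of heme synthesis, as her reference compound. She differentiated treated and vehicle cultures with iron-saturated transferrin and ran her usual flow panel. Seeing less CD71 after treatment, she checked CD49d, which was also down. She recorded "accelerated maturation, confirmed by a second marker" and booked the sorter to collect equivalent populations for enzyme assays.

The word "confirmed" should go. Although CD49d is not a classical iron-regulated protein, disturbed heme and iron metabolism may pull it down alongside CD71 while maturation lags. Whether this inhibitor does so needs testing. She should take the direction from coded, stained cytospins, judging cell size and nuclear condensation, then see whether restoring heme reverses the change. Hemin suits that purpose, because this block lies downstream of 5-aminolevulinic acid. If treated cells prove younger, an earlier vehicle harvest, morphologically no further along, should replace the sort, since identical gates could collect different stages.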